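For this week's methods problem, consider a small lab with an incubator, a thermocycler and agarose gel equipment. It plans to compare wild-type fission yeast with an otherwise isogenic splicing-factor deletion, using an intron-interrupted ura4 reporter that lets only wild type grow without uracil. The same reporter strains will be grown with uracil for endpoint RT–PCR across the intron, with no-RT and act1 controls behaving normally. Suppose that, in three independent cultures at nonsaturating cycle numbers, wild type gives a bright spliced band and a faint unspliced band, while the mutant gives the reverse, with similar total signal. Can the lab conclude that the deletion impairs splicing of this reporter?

The claim concerns the direction of an effect on one reporter, so the test is whether anything other than impaired splicing could plausibly reverse the two bands. Contaminating genomic DNA would give a product of the unspliced size, but the clean no-RT controls exclude it. Poor RNA recovery or reverse transcription is hard to reconcile with normal act1 and similar total signal. Both strains were grown with uracil, so the mutant's RNA pattern cannot be attributed to uracil starvation.

Endpoint PCR may favour the shorter, spliced product, and longer products bind more stain per molecule. However, the same two amplicons are compared in both strains at nonsaturating cycle numbers. These biases can distort the absolute fraction spliced, but they should not reverse the pattern according to genotype in three independent cultures.

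The strongest alternative is altered RNA turnover, since a gel measures accumulated transcripts. If the deletion merely stabilized unspliced RNA, that band would brighten while the spliced band persisted, and total signal would rise. If it merely reduced transcription or destabilized the mature message, total signal would fall. Producing the observed exchange without a splicing defect would require two opposing changes of roughly matching size, whereas reduced splicing explains it in one step. The mutant's failure to grow without uracil also supports a real shortage of functional message, independently of PCR.

The deletion could act indirectly, for example by disturbing expression of another spliceosome component, but that would still be impaired splicing of the reporter. The proposed claim does not depend on a direct mechanism or on other introns behaving similarly.

The lab can therefore conclude that the deletion impairs splicing of this reporter. The risk of an artefact explaining both the band reversal and the growth defect is small, and no further experiment is needed.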